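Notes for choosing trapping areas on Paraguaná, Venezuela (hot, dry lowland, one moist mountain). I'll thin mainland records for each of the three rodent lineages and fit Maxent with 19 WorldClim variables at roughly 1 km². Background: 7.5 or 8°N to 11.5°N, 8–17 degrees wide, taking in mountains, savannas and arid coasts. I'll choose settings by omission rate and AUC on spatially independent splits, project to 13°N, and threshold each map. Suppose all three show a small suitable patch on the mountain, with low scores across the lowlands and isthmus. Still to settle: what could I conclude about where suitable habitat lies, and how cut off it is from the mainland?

Projecting beyond 11.5°N raises the possibility that peninsular climates fall outside the training range, making scores depend on clamping. However, the background already includes arid coasts and moist mountains close to Paraguaná. The mountain's climate should be well represented, and any excess lowland aridity should be modest. To change the pattern, response curves already low at the dry extreme would have to rebound sharply just beyond it. That is unlikely, and an environmental similarity map would readily confirm the overlap.

Resolution is a second consideration. Kilometre-scale interpolated climate smooths a small, steep mountain and misses cloud moisture and narrow wooded drainages. This could move the patch boundary appreciably, but is unlikely to conceal a continuous moist corridor across tens of kilometres of dry lowland and isthmus.

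The reasonable conclusion is that climatically suitable habitat for all three lineages is largely confined to the mountain, Cerro Santa Ana, forming a habitat island separated from the mainland by unsuitable lowlands. Trapping should concentrate on its moist slopes, with some effort downslope and along drainages to locate the real boundary. The maps support present-day habitat isolation, while occupancy requires captures, and the extent or age of population isolation requires genetic data.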